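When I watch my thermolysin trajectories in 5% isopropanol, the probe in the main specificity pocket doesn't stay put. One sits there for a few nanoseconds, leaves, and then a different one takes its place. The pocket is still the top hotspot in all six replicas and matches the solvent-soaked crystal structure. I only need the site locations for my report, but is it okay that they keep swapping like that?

Yes, that swapping is normal, and it is what you want to see. Isopropanol is a small, weak binder, so stays of a few nanoseconds are reasonable even in a good pocket. A hotspot map measures how often any probe occupies a position, regardless of which molecule it is. The crystal density is likewise an average over time and many copies of the protein, so a well-defined solvent site is fully compatible with rapid exchange.

The turnover actually strengthens your result. One molecule sitting there for a whole run might simply be trapped, whereas repeated refilling shows that the pocket keeps attracting probes from solution. With the same top site in all six replicas and a match to experiment, you have no need for more simulation.

For the report, pool the aligned replicas and show the probe density over the crystallographic solvent positions, stating the contour level, probe concentration and simulation length. If you list weaker sites too, note how many replicas show each one. You could write: "The main specificity pocket was the highest-ranked hotspot in all six replicas and matched the crystallographic solvent site. Isopropanol molecules exchanged on a nanosecond timescale, indicating that the density arose from repeated binding events."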